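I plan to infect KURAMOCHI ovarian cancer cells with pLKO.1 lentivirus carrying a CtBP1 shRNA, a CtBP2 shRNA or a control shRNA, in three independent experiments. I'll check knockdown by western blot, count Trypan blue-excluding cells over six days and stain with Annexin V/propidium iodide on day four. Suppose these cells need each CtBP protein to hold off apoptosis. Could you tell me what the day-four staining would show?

Early in apoptosis, phosphatidylserine appears on the outer face of the plasma membrane, where Annexin V binds it, while the intact membrane still excludes propidium iodide (PI). Later the membrane becomes permeable and the cell takes up both stains. Because cells enter apoptosis at different times, a dying culture usually contains both stages together.

CtBP1 and CtBP2 are closely related corepressors, so it is natural to wonder whether one would cover for the other and hide the effect of a single knockdown. That would require the remaining protein to be sufficient for survival. Under your supposition that each is needed, it is not, and depleting either should trigger apoptosis. Your western blots will show that the depletion has occurred.

Day four is a reasonable time to look. Lentiviral shRNA typically lowers its target protein over roughly two to three days, and apoptosis can follow within hours to a day or so. Pool the floating cells with the adherent ones when you harvest, as usual for this assay, so that all the dying cells are counted.

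The control shRNA culture should consist mostly of live, Annexin V-negative, PI-negative cells, with a small background of death from infection and handling. The knockdown cultures should also accumulate fewer Trypan blue-excluding cells over the six days. The exact percentages will depend on the depth and speed of each knockdown, so the two need not match.

On day four, **both the CtBP1 and the CtBP2 knockdown should show a higher proportion of Annexin V-positive cells than the control**, comprising early apoptotic cells (Annexin V-positive, PI-negative) and late apoptotic cells (positive for both), with a corresponding fall in the live, double-negative fraction.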